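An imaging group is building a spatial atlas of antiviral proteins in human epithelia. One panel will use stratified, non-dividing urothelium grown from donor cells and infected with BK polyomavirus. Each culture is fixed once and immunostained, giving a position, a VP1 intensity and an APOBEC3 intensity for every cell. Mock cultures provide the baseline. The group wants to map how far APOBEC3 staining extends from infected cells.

Each image freezes one moment in a sequence. Viral proteins accumulate first. Lysis and extrusion follow, and only around then does APOBEC3 become evident, chiefly in adjacent antigen-negative cells. The mappable signal therefore follows extrusion sites, which can still be rare on day 14 despite widespread VP1.

It follows that you should fix near day 21, locate extruding cells, and measure APOBEC3 outwards from them relative to mock. That date is provisional, and donor cultures can vary by weeks, so first check a spare culture for extrusion with intact surrounding epithelium.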